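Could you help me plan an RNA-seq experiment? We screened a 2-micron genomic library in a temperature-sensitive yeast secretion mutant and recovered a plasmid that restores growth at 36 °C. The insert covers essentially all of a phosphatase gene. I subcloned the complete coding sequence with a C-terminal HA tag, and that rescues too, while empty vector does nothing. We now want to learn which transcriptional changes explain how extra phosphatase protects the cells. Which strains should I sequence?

First test whether the full-length, untagged phosphatase rescues. Amplify it from wild-type genomic DNA with its own promoter and 3′ UTR, and clone it into the library vector. Spot it at 36 °C on the same plates as the library plasmid, the HA construct and empty vector.

Meanwhile, sequence both insert–vector junctions. If the native stop is missing, translate to the first stop in the vector and record the residues lost and gained. Such a tail can itself create a suppressor, and HA can imitate it, so your two rescues may say nothing about extra normal phosphatase.

If the untagged gene rescues comparably, sequence RNA from that strain and the empty-vector strain.

If it fails, rebuild the exact library variant and compare it with the HA and untagged versions, keeping the promoter and 3′ UTR identical. Should the variant rescue, profile it against both the untagged gene and empty vector. The untagged strain then helps you set aside expression changes that occur without rescue, and your conclusions will concern the altered allele.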